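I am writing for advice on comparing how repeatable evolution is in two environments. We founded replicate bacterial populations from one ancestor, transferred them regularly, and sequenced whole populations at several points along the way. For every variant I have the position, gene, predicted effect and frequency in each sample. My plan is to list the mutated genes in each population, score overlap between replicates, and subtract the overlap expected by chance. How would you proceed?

The most important addition is a second analysis restricted to mutations detected at two or more time points.

A list pooled over time includes mutations seen only once, whether short-lived variants or calling errors. When private to a population, their genes increase the union in J = |A∩B| / |A∪B| while leaving the intersection alone. Doubling the union this way halves J. An environment with more transients can therefore seem less parallel even when lasting changes are equally repeatable. Chance overlap for short lists among thousands of genes is tiny, so subtracting it cannot undo this. A frequency threshold also passes anything that briefly rises above it.

1. Remove ancestral, synonymous and low-frequency variants.
2. Count the time points at which each remaining mutation occurs in each population. Work with individual mutations, or two unrelated transients in one gene will look persistent.
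3. Give each population a full gene set and a set built from mutations seen at least twice. Fixation is unnecessary.
4. Count genes found only in the full set, and plot those counts against environment, depth and sequencing batch.
5. For both versions, average J within each environment and take the difference. Test it by permuting whole populations between environments, because pairs sharing a population are dependent.
6. Restore high-frequency mutations that first appear in the last sample, and see whether the answer changes.
7. Report both effect sizes and P values, resting conclusions about lasting parallelism on the persistent sets.

Transients are the likely explanation if the difference shrinks towards zero and the less similar environment has more transient-only genes. A surviving difference means they are not the whole cause. Losing significance alone does not establish equality.

Bear in mind that widely spaced samples can miss real adaptation, and that hitchhikers and mapping errors can persist too.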